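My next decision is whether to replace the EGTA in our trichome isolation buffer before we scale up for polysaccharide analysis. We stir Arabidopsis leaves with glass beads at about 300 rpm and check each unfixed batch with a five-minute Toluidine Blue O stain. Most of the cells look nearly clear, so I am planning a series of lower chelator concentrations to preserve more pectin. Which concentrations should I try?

Leave the buffer alone until you have tried a longer stain. Mix equal volumes of rinsed suspension and 0.02% (w/v) dye, cap the tube, and allow 60 minutes in darkness at room temperature. Clear cells at five minutes are expected after stirring, probably because intact trichomes admit dye slowly. Vortexed ones colour that quickly, so include some as a control. If your cells turn pink-purple, their earlier paleness was no reason to change EGTA. An hour is only a starting point, so try 120 minutes if they stay faint before suspecting extraction.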